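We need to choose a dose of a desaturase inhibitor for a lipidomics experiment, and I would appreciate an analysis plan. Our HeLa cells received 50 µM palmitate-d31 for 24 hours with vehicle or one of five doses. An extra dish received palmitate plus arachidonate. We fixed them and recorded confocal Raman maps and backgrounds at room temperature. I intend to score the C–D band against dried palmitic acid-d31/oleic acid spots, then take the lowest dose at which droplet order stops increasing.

A quick analysis could mistake the end of your calibration for the dose at which the drug's effect levels off. Even your vehicle droplets may have an ordered band that the fatty acid spots fail to match across ratios. Poor mixing is the probable cause, and liquid, oleic-rich standards are too disordered to fix it.

Replace them with DPPC-d62 and unlabeled DOPC. This phospholipid pair accounts for nearly the full range in cells, with palmitate-loaded droplets lying close to DPPC-d62 alone.

1. Prepare DOPC/DPPC-d62 ratios (x) of 0–8 in chloroform, spaced by 0.5. Spot them on calcium fluoride, let them dry, and sample around ten points apiece at room temperature.
2. Verify that each spot is uniform and that the set matches your vehicle and arachidonate droplets. Support for these standards is mainly qualitative, so derive acceptance limits from your own repeats.
3. Cut the references to 2000–2300 cm⁻¹, take off the slope, and normalize. Obtain y(x) through piecewise cubic Hermite regression of intensity on x at each wavenumber, using knots at 0, 2, 4, 6 and 8.
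4. Exclude low-signal pixels and model the others by least squares as αy(x) + βb + γν + δ, with background b, wavenumber ν, and α, β ≥ 0.
5. Examine residuals wherever x reaches zero. Droplets can peak slightly below pure DPPC-d62, in which case the fit probably understates their order. Record these as out of range. Extending the scale with cholesterol or triglyceride is untested.
6. Plot x and the out-of-range fraction against dose. Read x only as an order index, and disregard small differences at its high end. You do not need a simulated gauche/trans conversion for this decision.

Choose the lowest dose on the plateau only if those droplets fit well and remain in range. If scores pile up at zero, this calibration cannot locate the plateau, and you should choose the dose by measuring fatty acid desaturation directly.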